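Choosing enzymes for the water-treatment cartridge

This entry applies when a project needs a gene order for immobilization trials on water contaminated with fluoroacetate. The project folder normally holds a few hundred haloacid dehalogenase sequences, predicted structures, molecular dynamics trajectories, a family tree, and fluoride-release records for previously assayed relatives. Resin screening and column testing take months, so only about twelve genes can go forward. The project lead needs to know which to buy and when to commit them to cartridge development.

Base the order on a classifier trained on full-length sequences of assayed enzymes. Neither a compact halide pocket in simulation nor a place on the tree reliably identifies a defluorinator. Specificity depends partly on residues outside the active site, notably the C-terminus.

1. Gather measured positives and confirmed negatives, since the model needs both. If these are scarce, first assay representatives of different sequence clusters.
2. Make a structure-aware alignment with the candidates. Keep the termini, because trimming loses relevant residues. Drop invariant columns and one-hot encode the remainder.
3. Train a 1,000-tree random forest. Tune features per split, node size, and splitting rule by cross-validation. Repeat stratified 80/20 splits, since one split can be lucky.
4. Hold out entire clusters too, keeping mutants with their parents, because near-duplicates inflate accuracy. Compare with copying the nearest assayed homolog's label. If neither predicts well, order for diversity.
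5. Fill most slots with varied candidates above about 0.8 probability and deprioritize those at or below 0.5. Include a few lower scorers, because these cutoffs are lightly validated. A model of the last 41 aligned positions is only a cross-check.
6. Wash expressing cells twice in HEPES, since phosphate above 100 µM disturbs detection. Incubate with 1 mM fluoroacetate for 24 hours at 37 °C. Run chloroacetate alongside to distinguish inactive protein from enzymes that only dechlorinate.
7. Mix 200 µL of supernatant from the fluoroacetate reaction with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl. Read within 15 minutes against matrix-matched standards. A480/A540 above 1.8 means over 100 µM fluoride, and below 1.2 is negative.
8. Confirm hits with purified protein and ion chromatography before starting resin work, then retrain. Assay any other pollutant directly, because predictions cover only this family and mainly fluoroacetate.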